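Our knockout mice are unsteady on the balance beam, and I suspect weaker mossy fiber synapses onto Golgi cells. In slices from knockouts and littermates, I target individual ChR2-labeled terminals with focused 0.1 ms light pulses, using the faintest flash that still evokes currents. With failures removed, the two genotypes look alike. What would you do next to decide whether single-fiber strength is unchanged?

I would remeasure both groups, because faint flashes could hide a difference. Barely activated terminals can produce miniature-like currents, roughly two-fifths of full strength, after long and irregular delays.

Raise the energy at each terminal until successes stop growing, failures stop falling and onsets become sharp. Compare genotypes using only amplitudes from the start of that plateau. To stay on one fiber, keep the spot near 10 µm and confirm that moving it about that far abolishes the response. This effect has not appeared consistently across labs, so compare threshold and plateau responses in your own animals.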